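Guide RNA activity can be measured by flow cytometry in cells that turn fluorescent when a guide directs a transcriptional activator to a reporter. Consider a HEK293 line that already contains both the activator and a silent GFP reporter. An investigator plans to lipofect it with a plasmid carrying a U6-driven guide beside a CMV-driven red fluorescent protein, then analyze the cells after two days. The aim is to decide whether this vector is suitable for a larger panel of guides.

The customary approach is to count red cells and confirm that the green ones are bright, but neither reading shows how many cells have an active guide. The marker is made through RNA polymerase II, whereas U6 uses polymerase III, and success with one does not guarantee success with the other.

Suppressor tRNA genes, which also use Pol III, illustrate the danger. During the first day after lipofection of A549 cells, a closely spaced CMV or EF1a marker greatly reduces the proportion of cells showing stop-codon readthrough. Yet at 20 hours the CMV construct gives a normal-looking marker count, and its few responders are about as bright as those receiving a tRNA-only plasmid. A corresponding loss is not established for U6 guides, other cells or later endpoints, so a vector like this one should be tested directly.

1. Prepare a control plasmid that is identical except that it lacks the Pol II cassette.
2. Transfect the two in parallel at equal copy number. The control mass equals the combined plasmid's mass multiplied by the ratio of control length to combined length.
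3. Add promoterless filler to the control until total DNA is equal.
4. At the intended endpoint, here two days, calculate 100 × GFP-positive live cells ÷ all live cells for each plasmid.

The last step carries the most weight. Averaging brightness among positive cells discards exactly those cells whose failure is in question, whereas a percentage of the whole live population keeps them in view.

If the combined vector falls short, the first thing to try is co-transfection of a separate marker plasmid. This is not a proven remedy, and a red cell may then lack the guide plasmid, so repeat the measurement on the mixture. Reversing the cassette or substituting EF1a should not be relied on, because the tRNA loss is similar in tandem and convergent orientations and large with either promoter.

Build the panel in the combined vector if its directly measured GFP response is sufficient for the planned work.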